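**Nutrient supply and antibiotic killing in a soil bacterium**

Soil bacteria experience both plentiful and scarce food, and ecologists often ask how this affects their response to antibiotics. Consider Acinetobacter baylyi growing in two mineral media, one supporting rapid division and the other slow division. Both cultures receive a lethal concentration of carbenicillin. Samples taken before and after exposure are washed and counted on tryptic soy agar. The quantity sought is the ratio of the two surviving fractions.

That ratio is valid only if agar recovers survivors equally well from both cultures. After β-lactam exposure, cells with damaged walls may regrow in their familiar liquid but die on rich plates. The shortfall can reach tens of times for rapid growers while remaining negligible for slow growers, which exaggerates the benefit of growing slowly. The evidence comes from a few enteric bacteria, so the loss in Acinetobacter must be measured.

Use a most probable number (MPN) count. Resuspend washed cells to their original volume in their own mineral medium without drug. Prepare three or more tenfold series in that medium, extending until wells receive no cells. Incubate, limiting evaporation, for the lag plus about 28 doublings and until the pattern of turbid wells stops changing. Obtain concentrations from an MPN table, and divide each by its pretreatment MPN. Triplicate wells leave about fivefold uncertainty either way, so small effects need more wells and independent cultures.

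Plate the same suspensions too. If the MPN-to-colony ratio differs between media, calculate protection from MPN.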